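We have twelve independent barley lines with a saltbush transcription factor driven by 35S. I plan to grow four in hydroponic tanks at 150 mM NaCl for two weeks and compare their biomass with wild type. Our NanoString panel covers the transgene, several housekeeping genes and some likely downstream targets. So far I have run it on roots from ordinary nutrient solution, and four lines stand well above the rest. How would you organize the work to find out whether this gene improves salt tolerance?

Keep all twelve until you have counts from salt-treated roots. Salt can change promoter activity and RNA stability, so a strong 35S line may lose much of its transcript in the tanks. You could then see no benefit from a gene that would have helped had it stayed expressed.

1. Run a small pilot with every line and wild type at 0 and 150 mM added NaCl. Collect at least three root pools per combination from independent tanks.
2. Use the planned plant age and salt schedule. Sample early and late in the two weeks, with matching controls. If development diverges, also compare same-stage plants after 24 hours of salt or mock treatment.
3. Correct for background, then divide transgene counts by the geometric mean of housekeeping genes that are unaffected by salt.
4. Calculate retention as normalized counts in salt divided by normalized counts in control. Values near one indicate stability. Weigh any decline against the variation among pools.
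5. **Choose the four lines with the highest normalized counts in salt.** Show retention beside biomass, but do not rank on it, since a weak line can be perfectly stable.

An isolated decline suggests an insertion effect, so substitute another line. A shared decline implicates the construct and makes a negative biomass result inconclusive.

In that event, test an unrelated reporter with your promoter and terminator. If its transcript holds up, look for sites in your transgene complementary to barley's salt-induced microRNAs, including ones with no known link to this gene family. Remove candidate sites through synonymous changes and generate new lines. Then compare native lines, recoded lines and wild type in both solutions, checking that the transcript persists and that downstream targets and biomass track it.

Recode only after seeing a drop. The supporting evidence is limited to one gene, the microRNA explanation is unproven, and recoding or new insertion sites can change expression for other reasons.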